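# Include oleic acid and cholesterol when modelling a lipophilic zwitterion's food effect

Extra lipid in simulated intestinal fluid does not always dissolve more drug. For GSK3640254, a poorly soluble zwitterion with logP near 5.5, oleic acid roughly halves solubility in fasted media at pH 6.5. In fed media, oleic acid plus cholesterol lowers solubility severalfold near pH 5 but raises it severalfold at pH 6–7.

Absorption models commonly use micelle:water partition coefficients fitted to solubility in the standard fasted and fed media, FaSSIF and FeSSIF, whose original taurocholate and phosphatidylcholine recipes lack both lipids. For this drug, those coefficients overpredict fasted exposure and so understate how much food increases it. Coefficients from supplemented media predict fasted exposure better. Fed predictions are similar with either set, so a good match to fed clinical data does not validate the coefficients.

The likely reason for the overprediction is that media without oleic acid overstate how much drug the micelles hold. It may also be partly a fitting artefact, in which the high fed solubility near pH 5 pulls the fitted fasted solubility above its measured value.

To obtain the coefficients:

- Prepare fasted medium with 3 mM total bile salt, 0.75 mM phosphatidylcholine, 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol. For fed medium, 15 mM, 3.75 mM, 6.5 mg/mL and 0.72 mg/mL work, respectively. Taurocholate alone and bile salt mixtures show the same solubility pattern.
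- Measure solubility after 24 hours at 37 °C, at pH 6.5 for fasted medium and about pH 5 for fed medium.
- Fit neutral and ionized coefficients to this pair alone, and compare the fitted fasted solubility with your measurement. Keep any standard-media pair separate, because pooling media and pH values gives one predicted fed solubility for conditions that differ widely.

This fix is partial, since it still misses the pH dependence of fed solubility. Its benefit is known only retrospectively for this drug, and isn't established for other zwitterions or for software other than SIVA and Simcyp.

For another drug, measure solubility side by side in standard and supplemented media at the two pH values you will fit. If they agree within replicate error in both states, supplementation will barely move the coefficients and standard media are fine.

By default, use supplemented-media coefficients for this drug, and start with them for a similar zwitterion whose fasted absorption is limited by solubility.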